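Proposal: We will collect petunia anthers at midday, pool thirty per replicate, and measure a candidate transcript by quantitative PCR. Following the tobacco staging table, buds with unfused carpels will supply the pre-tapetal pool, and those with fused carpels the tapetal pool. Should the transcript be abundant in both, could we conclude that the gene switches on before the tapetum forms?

Review: The pools are named for one organ but sorted by another. When the sorting feature changes slowly, specimens on both sides of a transition can receive the same label. Here, open carpels might accompany anthers that already have some tapetum. A strictly tapetal transcript would then turn up in both pools and seem to precede the tissue that makes it.

In Xanthi tobacco under short days, the inner tapetum appears about two days before the carpel tips fuse, despite what the table implies. For petunia this is only a suspicion, but the conclusion must wait for a check. Please section a size series, recording fusion, inner tapetum, outer tapetum and pistil length separately in each bud. Plot each feature against length. If unfused carpels occur both before and after the inner tapetum appears, drop that criterion and collect the early pool from lengths at which neither layer is present.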